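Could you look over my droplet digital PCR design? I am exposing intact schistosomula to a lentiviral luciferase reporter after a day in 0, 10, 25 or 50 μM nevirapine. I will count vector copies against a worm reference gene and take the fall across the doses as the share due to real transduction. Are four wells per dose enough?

Change the comparison before adding wells. Expect a roughly flat curve even if integration succeeds, because antiretrovirals can leave provirus undiminished in whole schistosomula. That includes nevirapine, although it requires no activation, and counting droplets will not change this. Supporting data are few, so keep one dose to explore.

Spend the other wells on DNase-treated vector, either active or heated for two hours at 65°C, in matched amounts. Also sequence vector–genome junctions. Accept transduction if heating removes the signal and you find the LTR's terminal CA joined directly to worm DNA.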